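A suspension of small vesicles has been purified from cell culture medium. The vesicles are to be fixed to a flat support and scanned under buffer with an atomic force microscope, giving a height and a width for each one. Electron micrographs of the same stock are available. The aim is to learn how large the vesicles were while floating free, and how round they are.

Each recorded profile arises from three events: the surface captures a vesicle, adhesion deforms it, and the tip broadens its outline.

Work backward. For a rounded particle much taller than the tip radius r, the half-height width W gives D = W cos θ − 2r(1 − sin θ), where θ is the tip half-angle. Equating an ellipsoid of height H with a sphere gives πD²H/6 = πd³/6, so the free diameter is d = (D²H)^(1/3).

This assumes that capture was representative and preserved volume. No equation restores burst or uncaptured vesicles, so the surface matters most. EDC/NHS coupling to a carboxyl/methyl monolayer on gold sounds gentle, yet can roughly halve d. Poly-L-lysine/glutaraldehyde on mica tends to retain more vesicles and keep them taller.

Therefore, treat fresh mica with 0.01% poly-L-lysine, 0.2% glutaraldehyde and then vesicles in amine-free buffer, for 30 minutes each, rinsing with PBS after each. Evidence for this preference is limited, so compare about 100 values of d with the micrographs, and change surfaces if large vesicles are missing. Report shapes as immobilized.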